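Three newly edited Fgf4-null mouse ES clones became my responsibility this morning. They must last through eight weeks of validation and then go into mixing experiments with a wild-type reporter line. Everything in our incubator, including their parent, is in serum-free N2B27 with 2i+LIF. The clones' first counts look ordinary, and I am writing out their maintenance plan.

I'll add 10% fetal bovine serum to the clones' 2i+LIF now and carry them on fibronectin. Eight weeks without it could leave them dividing very slowly, and neither good first counts nor the presence of a MEK inhibitor rules that out. Serum must come off at least a day before mixing, because I want to see the signals passing between the cells. I have no growth curves to say how strongly this affects our background, so I'll count a serum-free sister well of each clone alongside.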